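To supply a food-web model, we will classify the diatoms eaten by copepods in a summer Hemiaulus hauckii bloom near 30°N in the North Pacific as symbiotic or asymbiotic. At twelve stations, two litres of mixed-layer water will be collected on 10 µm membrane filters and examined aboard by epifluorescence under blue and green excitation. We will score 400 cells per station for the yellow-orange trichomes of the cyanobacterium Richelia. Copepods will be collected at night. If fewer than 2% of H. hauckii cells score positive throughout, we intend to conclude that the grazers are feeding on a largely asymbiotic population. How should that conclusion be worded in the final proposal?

We have plenty of cells for the threshold. Eight positives in 400 is 2%, and although cells in a chain are not independent, twelve consistently low stations would be hard to blame on chance. A 10 µm filter should retain the hosts, and symbionts inside them should be retained too. Examining filters aboard also avoids most storage losses.

What all twelve stations share, though, is the way we recognise a symbiont. Richelia inside Hemiaulus is very hard to see by transmitted light, so we would be relying wholly on its pigment. A cell without Richelia and a cell with weakly pigmented or bleached Richelia would receive the same score. Blue and green excitation do not give us independent tests, because both depend on that pigment. Bright free-living cyanobacteria would show that the microscope works, but say little about trichomes inside these hosts.

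That matters because H. hauckii commonly carries Richelia, and nitrogen fixation helps explain how it blooms in nutrient-poor summer water. Near-total absence is possible, but surprising enough that failed detection is a serious competitor. The error would also remove a source of new nitrogen from our model. A symbiont-specific nifH assay, related to host counts, would test absence without relying on fluorescence.

We should also compare the cells we score with those being eaten. Night-caught copepods may have fed at other depths or selected other prey. If mixed-layer hosts really lack symbionts, selection among them can change little, but our filters still describe available food and cannot demonstrate ingestion.

We should write: “Fewer than 2% positive cells will indicate that fluorescent Richelia were rarely detected in the mixed-layer H. hauckii available to grazers. We will classify this population as largely asymbiotic only if Hemiaulus-associated Richelia nifH copies on parallel filters are correspondingly scarce relative to host counts.” Missed symbionts are an unproven risk, but plausible enough that microscopy alone should not set the model input.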